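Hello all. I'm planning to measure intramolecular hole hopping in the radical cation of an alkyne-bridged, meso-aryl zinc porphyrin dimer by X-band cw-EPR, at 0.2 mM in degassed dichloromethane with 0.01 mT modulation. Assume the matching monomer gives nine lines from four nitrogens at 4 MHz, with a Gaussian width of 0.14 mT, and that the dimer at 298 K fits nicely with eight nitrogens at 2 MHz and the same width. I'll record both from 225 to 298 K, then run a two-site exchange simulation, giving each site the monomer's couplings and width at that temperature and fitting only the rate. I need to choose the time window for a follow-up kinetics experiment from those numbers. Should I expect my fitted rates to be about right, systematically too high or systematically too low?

Let's start with what carries the rate information. A 2 MHz coupling is about 0.07 mT, half the linewidth, so we are mostly fitting the dimer's envelope. Any error in the underlying width will pass into the rate.

Could the conditions distort that width? Modulation at 0.01 mT is too small, and degassing removes oxygen broadening. With a typical diffusion limit of 10^10 per molar per second, encounters at 0.2 mM contribute only around 0.01 mT, largely shared by the monomer. Dichloromethane stays fluid at 225 K, and our matched monomer spectra allow for much of the change in tumbling. Counterion pairing could slow the hopping, but that would be a real change in rate.

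Now, why is the monomer line Gaussian? Relaxation gives Lorentzian lines, so this width probably comes largely from unresolved protons, including those on the meso-aryl groups. Hopping averages their couplings just as it averages those of nitrogen. Twice as many protons at half the coupling reduce the width by the square root of two, so a purely proton-derived 0.14 mT would become about 0.10 mT in the fast limit. Our simulation treats it as a fixed width that hopping cannot narrow.

That changes how we read the nice fit at 298 K. The dimer should have narrowed, so retaining 0.14 mT suggests additional broadening, plausibly from a finite hopping rate. Our model would call that same spectrum infinitely fast. On cooling, it would likewise assign too much width to the fixed term and too little to exchange, and less exchange broadening means a faster fitted rate.

We should therefore expect rates that are systematically too high, especially at the warm end. I am fairly confident of the direction, though the size depends on the protons' share of the width. Let's refit with the proton couplings exchanging explicitly, and extend the kinetics window to longer times than the original fits suggest.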